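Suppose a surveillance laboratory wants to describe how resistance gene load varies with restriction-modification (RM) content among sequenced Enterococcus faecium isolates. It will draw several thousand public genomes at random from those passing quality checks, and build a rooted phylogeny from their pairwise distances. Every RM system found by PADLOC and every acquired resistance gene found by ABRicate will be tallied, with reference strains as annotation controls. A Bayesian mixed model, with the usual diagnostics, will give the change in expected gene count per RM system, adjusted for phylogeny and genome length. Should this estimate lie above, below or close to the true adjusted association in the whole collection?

Public E. faecium genomes overrepresent resistant hospital lineages, which could matter if the aim were to describe the species everywhere. Here, though, the target is the sequenced collection itself, and a random draw reproduces its composition, including that skew. The model adjusts for the same factors that define the target association, namely phylogeny and genome length. With several thousand genomes, sampling error should be small and reasonable priors should have little influence.

The estimate should lie close to the true adjusted association in the collection, with no reason to expect a systematic shift upward or downward.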